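## Passage can hide how severe a mutant is

A poorly growing deletion mutant can lose some of its defects as it is restreaked. Taking the passaged phenotype as the deletion's full effect is unsafe, even when complementation works and whole-genome sequencing finds no suppressor.

In *Campylobacter jejuni*, a mutant lacking the cell-separation amidase AmiA starts out very slow growing, with tacky colonies and cell chains ranging from short to very long. With passage it grows faster and regains normal texture, and by five passages it loses its longest chains, judging by bench observation and micrographs rather than counts. Sequencing detects no suppressor in passaged strains. Complementation ties the defects to the gene, but does not establish their original severity.

## Compare early and passaged isolates

Examine minimally passaged isolates alongside wild-type and complemented strains. A workable setup is Mueller-Hinton plates at 38°C in 6% oxygen and 12% carbon dioxide, since the mutant does not grow in broth. At 24 hours, record growth and texture, and image cells on a 1% agar slab by differential interference contrast microscopy, including the clumps. Passage five times and repeat, comparing trait by trait. This reveals the extreme chaining and poor growth that passaged cultures understate.

## Why the phenotype might shift

Amidases cleave septal peptidoglycan, so losing them causes chaining. Why passage softens the defect is unknown. Altered protein expression is one possibility, and selection of variants that routine sequencing misses is another. The comparison works whichever is right, though it cannot reveal changes preceding your first isolate.

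## Check your own stocks

Compare your earliest stock with your working culture on same-age plates for colony size, texture and longest chains. That culture is suitable for traits that match, provided the early stock really is minimally passaged.

To preserve early material, first try freezing independent isolates immediately, although the phenotype's survival through freezing is untested. Where none remains, try rebuilding the mutant.

## Where this applies

The shift occurs in plate-grown *C. jejuni* 81-176 lacking its only annotated amidase. Recovery is partial: passaged cells remain non-motile and still form short chains, so they still show that AmiA is needed for motility and normal separation. Other strains, species and hydrolase mutants are untested, so assume neither stability nor drift there.

By default, record passage number, estimate severity from the least-passaged isolates, and report their passaged descendants alongside them, even when the genome looks clean.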